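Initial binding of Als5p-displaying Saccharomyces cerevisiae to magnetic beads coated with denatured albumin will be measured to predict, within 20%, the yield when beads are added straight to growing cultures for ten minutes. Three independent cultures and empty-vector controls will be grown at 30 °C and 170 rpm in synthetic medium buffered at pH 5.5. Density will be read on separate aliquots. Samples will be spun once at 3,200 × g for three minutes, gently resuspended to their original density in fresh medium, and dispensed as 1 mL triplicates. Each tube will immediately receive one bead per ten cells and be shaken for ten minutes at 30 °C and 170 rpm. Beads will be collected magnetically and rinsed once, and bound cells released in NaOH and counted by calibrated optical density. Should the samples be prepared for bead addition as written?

The measurement has to predict what beads capture from an undisturbed culture, so each departure from that condition counts against the 20% allowance. Temperature, shaking speed and contact time match. Density is read on separate aliquots, so any mixing needed for that reading never reaches the assayed cells. NaOH can alter how cells scatter light, but it arrives after binding is over, and a matched calibration absorbs the effect.

Fresh medium could change binding by shifting pH, and with it the charge on Als5p and albumin. Yeast acidify their surroundings, but these cultures are buffered at 5.5, so that shift should be small. Renewed nutrients also have little time to change the amount of adhesin in the wall. The exchange does remove secreted and shed proteins that might compete for the beads, although these are usually dilute in growing cultures.

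Pelleting and resuspension are harder to dismiss. Als5p binds cells to one another as well as to albumin, and mechanical force exposes an amyloid-forming segment that clusters the protein into patches of high avidity. The spin packs these sticky cells together, and even gentle resuspension must pull on their contacts to separate them. Beads are added immediately, leaving little time for clusters or clumps to disperse. With ten cells available per bead, there is ample room for capture to rise, since a bead that catches one member of a clump collects the rest. The likely result is an overestimate, although large clumps lost in the rinse could reverse the error.

Would the controls reveal this? Empty-vector cells lack the adhesin that responds, and all three cultures receive the same handling, so the replicates could agree closely while sharing a bias. Whether it would exceed 20% is uncertain, but it plausibly could, and the spin offers nothing in return because the cells end at their starting density.

The preparation should therefore omit the spin and medium exchange. Transfer 1 mL samples straight from the growing cultures, pipetting slowly with wide-bore tips, and add the beads at once.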